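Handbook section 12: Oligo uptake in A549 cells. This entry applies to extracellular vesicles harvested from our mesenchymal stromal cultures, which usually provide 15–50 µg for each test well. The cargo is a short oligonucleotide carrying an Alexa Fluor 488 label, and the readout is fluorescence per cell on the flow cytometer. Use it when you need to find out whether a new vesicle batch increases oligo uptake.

The customary approach is to ultracentrifuge the loaded vesicles to get rid of unbound oligo. With around 15 µg, however, even one run can erase nearly the whole vesicle-associated signal and make a good batch look inactive. Unless recovery has been verified, keep the free oligo in the sample and measure what it contributes.

1. Combine 15–50 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM. The small volume keeps the oligo at 50 µM, which favors loading, and DMEM can go directly onto cells.
2. Freeze in liquid nitrogen, hold at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes. Complete three cycles to load the vesicles.
3. **Add the whole mixture to the cells without spinning or washing it.** This avoids the loss. Use about 100,000 cells and a final 250 µL of medium with vesicle-depleted serum.
4. **Give control wells 1 nmol of oligo in identical buffer without vesicles.** Both conditions then contain 1 nmol ÷ 250 µL = 4 µM. Match the input because most oligo probably never loads.
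5. Include untreated cells to define background and lipofected cells to show that uptake is detectable.
6. Incubate for 4 hours, wash the cells, and run flow cytometry. Doubling the time usually gains little.
7. Subtract oligo-only fluorescence from loaded-vesicle fluorescence, and record the percentage of positive cells. Titrate the vesicles if the gap is small, since delivery may be modest. A gap proves neither encapsulation nor cytosolic delivery.
8. Confirm loading by capturing a parallel prep on 4 µm aldehyde/sulfate latex beads, which need only low-speed washes. Oligo alone must leave them dark.

Support for this precaution comes from a single laboratory, so assess any proposed cleanup by comparing bead fluorescence before and after it. Bead positivity is not proportional to recovery. If free oligo enters cells easily, or you need the loaded dose, scale up, purify, and verify recovery.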